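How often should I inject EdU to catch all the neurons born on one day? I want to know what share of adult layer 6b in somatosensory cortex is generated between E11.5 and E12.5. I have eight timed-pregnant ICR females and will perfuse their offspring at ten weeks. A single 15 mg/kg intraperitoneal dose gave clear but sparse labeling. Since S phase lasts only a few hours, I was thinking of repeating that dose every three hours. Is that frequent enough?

It is probably too frequent, because you need those pups to grow up. At this stage, even injections four hours apart can cost nearly every pup through stillbirth or abandonment. That same spacing a day earlier lets a little over half reach adulthood, so schedules don't transfer between days.

Give four injections of 15 mg/kg instead, at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. This is compatible with survival, but the rate isn't established, so follow a couple of pilot litters through delivery and nursing. If losses are heavy, inject less often. Smaller doses every three hours are an untested fix, since handling stress could be to blame as well as EdU.

Then measure what you caught. At birth, expect roughly five times the labeled subplate density of a single pulse. At ten weeks, divide EdU-positive, NeuN-positive cells by all NeuN-positive cells in the 50 µm above the white matter, at several rostrocaudal levels. Report that as the labeled share, since saturation is unproven.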